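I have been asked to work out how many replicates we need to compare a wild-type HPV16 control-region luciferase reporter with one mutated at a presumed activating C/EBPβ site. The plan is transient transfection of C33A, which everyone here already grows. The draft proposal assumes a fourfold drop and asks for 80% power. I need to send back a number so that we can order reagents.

My answer depends mostly on that fourfold figure, and I can't borrow it. It is roughly what mutating the activating site of HPV18 or HPV33 does in HeLa. In C33A those mutations do little or nothing, perhaps because the cells are short of the remodellers BRM and BRG1. HPV16 need not follow suit, and results vary from lab to lab anyway, so I want an estimate from our cultures.

I'll run the HPV16 pair in C33A and HeLa together, in three independent transfections, adding primary keratinocytes if I can get them. An HPV18 wild-type and activating-site mutant pair will be my positive control. Overexpressing LAP would be no shortcut, since it stimulates the HPV33 promoter even in C33A.

Within each line, I'll calculate log2(mutant/wild type) for each transfection, then the mean, d, and standard deviation, s. For 80% power at a two-sided 5% level, n is roughly 8(s/d)² + 2.

If the mutation lowers activity in C33A, I'll use that line's values. If only HeLa responds, I'll budget for HeLa and describe the effect as dependent on cell type. For now, I'm ordering for the pilot alone.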